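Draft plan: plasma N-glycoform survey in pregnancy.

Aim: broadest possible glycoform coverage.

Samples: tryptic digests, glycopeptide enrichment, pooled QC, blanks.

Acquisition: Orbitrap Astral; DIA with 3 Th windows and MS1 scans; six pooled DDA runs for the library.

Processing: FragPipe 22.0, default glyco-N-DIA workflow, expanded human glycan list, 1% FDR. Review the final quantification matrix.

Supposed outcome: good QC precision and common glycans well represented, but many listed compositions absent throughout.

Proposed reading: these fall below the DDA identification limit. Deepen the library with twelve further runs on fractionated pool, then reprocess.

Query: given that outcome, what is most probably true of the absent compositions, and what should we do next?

A composition reaches your matrix only if it is present, acquired, identified, converted into a library entry and quantified. Good QC precision describes the survivors, so it cannot tell us where the others disappeared.

Some absence is expected, because an expanded list can contain hundreds of compositions while a few dozen dominate plasma. Acquisition range could remove the largest, although a 2,000 Da peptide carrying a 2,900 Da glycan sits near m/z 1,230 at charge four, which is ordinarily accessible. Sensitivity certainly limits rare glycopeptides. But losing a composition entirely means missing it on every carrier. A glycoform at 0.1% on a protein present at 1 mg/mL still represents 1 μg/mL of protein, plausibly within reach after enrichment and six Astral runs. I'd therefore expect many minor compositions to be identified at least once.

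That makes me suspect a step that rejects whole compositions regardless of abundance. You expanded the search list but left the downstream workflow at its defaults. FragPipe builds libraries through EasyPQP, which matches modification masses against Unimod definitions, and Unimod covers only some glycans. A composition could thus be confidently identified yet dropped during conversion, while common glycans pass normally. I can't be certain how your installation handles those masses, but such a loss would fit the pattern, and twelve more runs would meet the same barrier.

My leading expectation, held with moderate confidence, is that a substantial share of the missing compositions that really occur in your plasma were already identified and then lost in processing. Before fractionating, compare the compositions passing FDR in the DDA psm.tsv files with those in the library and final matrix. If they vanish at conversion, supply the missing modification definitions or use a library route that preserves them, then reprocess the existing data. Fractionate only if plausible compositions are missing from the DDA identifications themselves.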